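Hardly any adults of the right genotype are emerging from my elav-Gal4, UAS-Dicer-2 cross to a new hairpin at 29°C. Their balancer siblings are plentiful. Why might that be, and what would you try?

Most likely the knockdown is lethal during development, since both 29°C and Dicer-2 push RNAi hard. Plentiful balancer siblings tell you the cross and food are fine. I'd repeat it at 25°C and 22°C, and in parallel use elav-Gal4 without Dicer-2. Score the sexes separately, because with an X-linked driver from the mother, sons often get stronger expression and daughters may survive.

The next possibility is toxicity unrelated to your gene. Dicer-2 increases off-target effects, and some VDRC KK lines carry an insertion at 40D that misexpresses tiptop under Gal4. A second, non-overlapping hairpin is the best test: if it also kills, the gene is probably needed in neurons. For a KK line, check the insertion by PCR. Also cross the driver to a control hairpin at 29°C, since poor survival there would implicate the driver and temperature.

Look through your current vials too. Dead pharate adults suggest a late defect that milder knockdown may get around, whereas no excess of dead pupae points to earlier death. Check for weak adults stuck in the food, and lay vials on their sides to save them.

If you need adults and milder conditions still kill, add tub-Gal80ts, raise at 18°C, and shift to 29°C after eclosion for seven to ten days. Avoid relying on the rare escapers, which may have the weakest knockdown.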